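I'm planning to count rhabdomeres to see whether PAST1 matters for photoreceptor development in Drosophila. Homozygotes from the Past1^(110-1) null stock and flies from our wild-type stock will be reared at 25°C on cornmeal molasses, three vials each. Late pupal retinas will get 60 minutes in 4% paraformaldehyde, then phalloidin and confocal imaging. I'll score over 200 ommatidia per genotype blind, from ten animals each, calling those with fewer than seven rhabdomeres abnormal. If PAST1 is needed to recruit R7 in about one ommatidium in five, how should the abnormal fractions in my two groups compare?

I first want to check that losing R7 changes the count. A normal ommatidium has eight photoreceptors, but R7 sits above R8, so a cross-section shows seven rhabdomeres. Without R7, a distal section shows six, which your cutoff catches. A deep section could show R8 and hide the loss. However, the R7 region spans roughly tens of micrometres in late pupae, against an optical section of about one micrometre, so a short distal stack should resolve it comfortably. Fixative crosses such thin tissue in minutes, and rhabdomeres roughly one to two micrometres wide are well above the resolution limit.

I also wonder about background mutations, since these are separate stocks. To mimic your prediction, an unrelated variant would have to remove rhabdomeres from about a fifth of ommatidia. That is possible, but nothing here points to it, and ordinary stock differences rarely disturb this very stereotyped pattern so much. Rescue, or the null over a deficiency, would strengthen the attribution without changing the expected result.

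I would therefore expect about 20% abnormal ommatidia in the mutants, or roughly 40 per 200, against nearly none in wild type, perhaps 0 to 2%. Counting error on the mutant figure is roughly six percentage points either way at 95% confidence, and somewhat more if animals vary, which is well below the gap. Scored at the R7 level, the affected ommatidia should retain six outer rhabdomeres and lack the small central one.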